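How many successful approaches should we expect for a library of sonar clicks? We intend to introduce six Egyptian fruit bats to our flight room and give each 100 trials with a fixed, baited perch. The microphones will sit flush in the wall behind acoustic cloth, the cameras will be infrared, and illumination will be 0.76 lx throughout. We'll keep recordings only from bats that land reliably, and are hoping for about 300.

The usual fear is that bats will hang from the microphones instead of the perch, but yours are recessed and offer no projecting foothold. What affects my estimate is that the animals have their first lesson under recording conditions. An experienced animal supplements weak cues with what it remembers. A novice has nothing to add, and may never get started.

For you the weak cue is the view of the room, which is probably how this species learns where things are. Expect few or no reliable bats within your allowance, and possibly an empty library. The evidence is thin, so some might learn, but I wouldn't budget on it.

The same light that hinders learning a perch's location is sufficient once the location is familiar. Give the bats their initial training at about 28 lx, with the perch already where you'll record, until each lands on 80% of trials two days running. Then go down to 0.76 lx and require the same again, taking as long as each bat needs. After that, expect roughly eight landings per ten trials, often with some circling, so allow around 400 recording trials for your 300 approaches.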